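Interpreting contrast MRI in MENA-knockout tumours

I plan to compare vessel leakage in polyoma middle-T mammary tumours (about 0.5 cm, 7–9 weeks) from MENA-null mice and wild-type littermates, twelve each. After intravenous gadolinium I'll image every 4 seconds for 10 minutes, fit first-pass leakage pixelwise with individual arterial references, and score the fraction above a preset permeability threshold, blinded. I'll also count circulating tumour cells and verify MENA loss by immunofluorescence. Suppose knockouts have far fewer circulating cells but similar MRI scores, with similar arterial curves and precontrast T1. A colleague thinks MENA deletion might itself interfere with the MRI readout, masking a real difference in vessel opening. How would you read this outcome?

I first ask how losing MENA could corrupt the measurement. It is an actin regulator, with no plausible direct effect on gadolinium relaxivity. It would have to alter contrast delivery or baseline relaxation, and the similar arterial curves and precontrast T1 argue against both. Local perfusion could still differ, but hiding a large permeability decrease would need a compensating change of about the right size, and nothing here suggests one.

I take more seriously what the score represents. Small gadolinium chelates cross tumour vessels by many routes, so rare, brief openings at intravasation sites could change without greatly moving the fraction of pixels above threshold. That limits my conclusion to leakage at MRI resolution, but it applies to both genotypes and is not interference by the deletion.

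I would therefore accept the result: MENA loss reduces circulating tumour cells without detectably changing vessel leakage. That fits its role in tumour cell migration and crossing of the endothelium, since a leaky vessel still needs a cell able to enter it. I would report the confidence interval on the MRI difference and note that this score does not track dissemination in these knockouts. Only a claim about individual opening events would need intravital imaging with high-molecular-weight dextran.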